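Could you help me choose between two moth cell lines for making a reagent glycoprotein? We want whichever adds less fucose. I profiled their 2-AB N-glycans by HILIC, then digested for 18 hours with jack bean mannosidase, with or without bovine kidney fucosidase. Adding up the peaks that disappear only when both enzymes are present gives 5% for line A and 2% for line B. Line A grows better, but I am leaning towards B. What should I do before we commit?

Hold off, because those totals may include glycans without fucose. Kidney fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase. Over 18 hours, that could strip protective terminal GlcNAc and let mannosidase consume the peak. Your sum also misses fucosylated glycans that mannosidase alone digests.

1. For each line, run an untreated aliquot beside separate glucosaminidase, mannosidase and fucosidase digests. A mannosidase-resistant peak that moves with glucosaminidase has terminal GlcNAc.
2. Obtain compositions by mass spectrometry, since such a glycan could carry fucose too. Fucose contributes 146.06 Da and GlcNAc 203.08 Da, whereas losing either shifts retention by about half a glucose unit.
3. Incubate your fucosidase with a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and duration. The contamination explanation is likely but unproven, and lots differ. If GlcNAc comes off, repeat with recombinant enzyme.
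4. Recalculate both totals from the untreated profiles, counting only confirmed fucosylated glycans.

Choose using those figures, as the gap could shrink or reverse.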